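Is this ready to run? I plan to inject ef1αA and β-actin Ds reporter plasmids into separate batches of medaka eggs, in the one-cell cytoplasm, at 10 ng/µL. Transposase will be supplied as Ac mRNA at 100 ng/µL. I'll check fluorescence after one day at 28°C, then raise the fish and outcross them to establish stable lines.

Best answer: People often fear that inserts will keep jumping, but your transposase mRNA is short-lived and won't be inherited.

Giving two constructs the same conventional treatment can hide the strength of one, provided another treatment would serve the goal better. That happens with protein production in one-day whole-egg lysates, where ef1αA yields about 3.5 times more from yolk injection and β-actin gains nothing.

Your goal, however, is inheritance. The DNA must reach cells that will form the germline, and it moves poorly from yolk into the embryo. This is exactly the job for which cytoplasmic injection is right. Go ahead with both plasmids, raise the fluorescent embryos and screen their offspring.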